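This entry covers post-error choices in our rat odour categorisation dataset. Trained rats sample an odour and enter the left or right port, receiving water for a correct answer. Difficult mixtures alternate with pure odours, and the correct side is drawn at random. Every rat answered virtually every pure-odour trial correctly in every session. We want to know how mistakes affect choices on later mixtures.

1. Consider where the errors come from. Pooling can disguise switching as repetition when animals spend stretches ignoring the stimulus and favouring one port. Such stretches would spoil about half the pure-odour trials within them. These rats miss virtually none, so separating engagement states is unnecessary.

2. Fit one logistic regression per rat across all mixture trials, which preserves every informative error. Include mixture strength, session bias, and separate rewarded and unrewarded past choices, coded right +1 and left −1.

3. Report error weights with intervals across rats, because rats are the replicates. Read negative weights as switching and positive weights as repetition.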